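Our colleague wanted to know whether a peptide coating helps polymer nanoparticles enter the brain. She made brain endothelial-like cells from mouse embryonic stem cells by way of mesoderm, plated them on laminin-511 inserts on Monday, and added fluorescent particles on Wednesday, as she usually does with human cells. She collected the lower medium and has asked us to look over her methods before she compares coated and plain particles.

The experiment should be repeated on older cultures. On Wednesday these mouse cells were still several days short of a tight barrier, so fluorescence below the insert could reflect gaps in the layer. Such leakage can hide any benefit of the peptide.

She should plan for the following Monday or Tuesday, feeding every day, weekend included, with medium containing 10 µM retinoic acid. Each day she should subtract a blank insert's resistance from her reading and multiply by membrane area. Low values on days 2–3 are normal and are no reason to discard the batch. She should add particles when readings level off, usually around 350–400 Ω·cm² between days 5 and 10.

The insert coating also needs changing. Although brain endothelium secretes laminin-511, she can expect roughly double the resistance with 80 µg/mL collagen IV plus 20 µg/mL fibronectin.

These expectations come from a single line, so her own time course should decide. The usual 300 Ω·cm² cutoff was used for antibodies, and she should check it with non-transported particles of matching size.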